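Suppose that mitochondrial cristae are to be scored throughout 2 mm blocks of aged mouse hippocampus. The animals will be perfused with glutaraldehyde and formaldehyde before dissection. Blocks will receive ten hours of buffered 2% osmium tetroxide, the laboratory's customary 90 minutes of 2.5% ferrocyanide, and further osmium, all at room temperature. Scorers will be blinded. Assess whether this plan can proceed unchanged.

Model answer. Slow fixation of the interior often spoils mitochondria, but perfusion addresses that here. The weak point is a short immersion applied to a thick specimen. Treatment advances from the faces, so an early stop leaves different depths at different stages.

Ninety minutes of ferrocyanide suits 1 mm samples and can leave gradients at 2 mm. Poorly contrasted central cristae might then be scored as degenerate, exaggerating the damage of age.

This bath needs its own timing before work begins. Longer is not automatically safer, because it can remove osmium, outermost tissue first, and very long exposure can disintegrate the block. Although some labs report harm after about 12 hours, 17–22 hours with subsequent osmium can work well at this size.

The laboratory should adopt a validated 2 mm protocol in its entirety, or compare 1.5, 6, 12, 18 and 24 hours with other steps fixed, choosing the shortest that gives clear cristae in electron micrographs of both edge and core.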